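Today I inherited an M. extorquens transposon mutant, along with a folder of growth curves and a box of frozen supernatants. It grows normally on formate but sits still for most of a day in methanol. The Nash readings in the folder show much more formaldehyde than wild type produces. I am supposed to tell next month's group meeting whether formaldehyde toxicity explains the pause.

Would this folder look different if healthy cells were simply spilling carbon? It might look identical, so I need internal concentrations and survival data.

I'll restart both strains around OD600 0.2, since they won't gain much biomass while stalled. Every two hours I'll plate dilutions, drain a 5 mL pellet thoroughly, bead-beat it, and run Purpald on the cleared extract. Scaling that concentration by resuspension volume over combined cell volume gives me the internal level.

I'll argue for toxicity only if that level overshoots wild type while colonies decline. If both stay normal, I'll pursue carbon loss.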